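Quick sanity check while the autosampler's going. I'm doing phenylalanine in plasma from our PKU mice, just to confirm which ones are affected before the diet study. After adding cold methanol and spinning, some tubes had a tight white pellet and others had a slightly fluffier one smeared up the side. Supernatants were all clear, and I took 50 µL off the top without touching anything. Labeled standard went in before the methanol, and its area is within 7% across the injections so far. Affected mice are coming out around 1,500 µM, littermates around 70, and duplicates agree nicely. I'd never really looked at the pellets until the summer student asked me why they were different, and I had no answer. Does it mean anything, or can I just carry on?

Carry on, because nothing here suggests a problem. Methanol pellets often vary with small differences in plasma protein and lipid content, how quickly the solvent mixed in, and how soon the tube was vortexed. A fixed-angle rotor also throws the precipitate against the outer wall, so a looser pellet ends up smeared along the side.

What matters is that your supernatants were clear, your duplicates agree and the internal standard is steady. Because the labeled standard went in before the methanol, it corrects for any phenylalanine lost with the pellet. Values around 1,500 and 70 µM are what you'd expect for affected mice and their littermates, and a roughly twentyfold gap leaves no doubt about which is which. There's no reason to respin or repeat anything.

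You can tell the student that the same proteins clump and pack differently depending on how they meet the solvent, while free phenylalanine stays dissolved either way. If you'd like tidier pellets next time, vortex each tube as soon as the methanol goes in, and spin with the hinges facing outward so you always know where the pellet will be.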